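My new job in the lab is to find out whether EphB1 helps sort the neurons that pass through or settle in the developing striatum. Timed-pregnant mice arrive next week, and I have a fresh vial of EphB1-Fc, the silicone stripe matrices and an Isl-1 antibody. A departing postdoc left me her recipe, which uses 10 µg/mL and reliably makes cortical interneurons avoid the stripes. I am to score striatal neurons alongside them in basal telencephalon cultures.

The usual move would be to copy her dose and let interneuron avoidance vouch for the coating, but that says nothing about how much protein it takes to stop a striatal neuron. Those cells could detect EphB1, keep moving and look indifferent. My most important decision is therefore to include a fivefold higher dose from the start.

1. I'll precluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG as my main condition. Beside it goes 10 µg/mL with 30 µg/mL antibody. The antibody doesn't have to scale with the protein.
2. Each dose gets Fc-only coverslips at the same molarity and antibody concentration.
3. I'll coat the stripes for 30 minutes at 37°C, overlay laminin and poly-L-lysine, seed about 750 cells/mm², and fix two days later.
4. I'll tally Isl-1-positive striatal somata and Isl-1-negative presumptive interneurons separately, so opposite responses can't cancel. Dividing by the areas on and off the stripes gives densities, and preference is D_on/(D_on + D_off), with 0.5 meaning none.
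5. I'll adopt the dose that reveals both behaviors while its control stays around 0.5.

Should the striatal cells remain evenly spread, I'll compare Src phosphorylation at tyrosine 418 on and off the stripes. A difference would suggest that they sense the cue and that more protein is worth trying.

Should they gather on the stripes, I still have to distinguish stopping from attraction or stickiness. I'll use time-lapse imaging, or explants given 5 µg/mL soluble EphB1-Fc and scored by cell type, since total outgrowth can conceal one population slowing. I can also ask whether a Src activator at 5 µM releases the accumulation. Stripe preference under the inhibitor PP2 wouldn't establish arrest by itself.

The evidence behind these amounts is slim, and the two recipes also differ in antibody ratio. I don't know the threshold for this vial on our glass, so if I need it, I'll test intermediate doses at a fixed ratio.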